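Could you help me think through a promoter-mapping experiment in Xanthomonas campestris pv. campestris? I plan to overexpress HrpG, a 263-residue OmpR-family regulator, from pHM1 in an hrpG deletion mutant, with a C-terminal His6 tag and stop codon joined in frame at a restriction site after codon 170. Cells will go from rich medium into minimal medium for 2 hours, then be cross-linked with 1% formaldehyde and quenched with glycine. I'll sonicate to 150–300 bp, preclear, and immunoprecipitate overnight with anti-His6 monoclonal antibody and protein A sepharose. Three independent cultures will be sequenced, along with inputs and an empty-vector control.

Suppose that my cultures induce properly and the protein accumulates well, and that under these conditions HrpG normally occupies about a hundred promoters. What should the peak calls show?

The sequenced DNA must be bound by HrpG, cross-linked to it and recovered through the tag, so the first question is what protein the construct makes. A stop after codon 170 gives residues 1–170 plus His6, leaving 93 residues behind. In OmpR-family regulators, the receiver domain occupies roughly the first 120 residues, and the winged-helix DNA-binding domain fills most of the remainder. This construct therefore loses the recognition helix and wing. A C-terminal tag can itself disturb binding, but that hardly matters when the binding surface is absent.

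The fragment could accumulate and perhaps dimerise, but the deletion strain supplies no full-length HrpG to carry it to promoters. Formaldehyde will capture mainly chance contacts, and the antibody will recover tagged protein while the target promoters remain in the discarded supernatant. Tethering through another protein is conceivable, but is unlikely to recreate normal occupancy.

The peak calls should therefore show essentially none of the hundred promoters, with profiles resembling the empty-vector control and perhaps a few artefacts at highly transcribed loci. The tag should be moved to follow codon 263, and the full-length fusion shown to restore hrpX or hrp gene expression before sequencing.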